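MK-8722 is meant to switch on AMPK, a cellular fuel gauge, by binding it directly. Given in excess, it also hampers mitochondria, which activates the gauge through energy shortage and inflates the apparent direct effect.

Deleting an inhibitory receptor subunit is meant to make adult hypothalamic neurons more active. Over weeks it can kill them, probably by overexcitation, so the mouse's later obesity may reflect missing cells. Both methods let collateral harm masquerade as mechanism.

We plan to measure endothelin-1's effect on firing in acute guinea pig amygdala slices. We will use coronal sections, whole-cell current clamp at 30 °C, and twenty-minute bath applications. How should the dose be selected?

Here again, an exposure reaches machinery that the readout needs, and overdoing it could counterfeit a response. That machinery is now the surrounding tissue, vessels included. In mouse slices, 1 nM or more constricts vessels, disrupts recordings, probably mechanically, and extinguishes spikes. Suspect this in guinea pig too, where total silence could be misread as neuronal receptor action.

Titrate against vessel diameter, since living cells can still give spoiled recordings. Image a large local vessel at 50, 100 and 200 pM, one slice per dose. The mouse benchmark is about 200 pM, which reduces firing without abolishing it. Adopt the highest dose that produces no constriction and keeps series resistance within 15% of baseline for 30 minutes.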